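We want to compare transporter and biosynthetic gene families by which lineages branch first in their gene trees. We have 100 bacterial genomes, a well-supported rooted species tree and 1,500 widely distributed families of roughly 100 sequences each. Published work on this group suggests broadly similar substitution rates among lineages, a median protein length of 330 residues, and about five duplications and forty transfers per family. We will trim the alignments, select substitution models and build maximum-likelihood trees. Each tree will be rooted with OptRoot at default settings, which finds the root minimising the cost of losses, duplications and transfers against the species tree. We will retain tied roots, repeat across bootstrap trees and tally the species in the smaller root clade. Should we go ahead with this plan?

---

With about 330 residues for 100 sequences, some short branches in your trees will be wrong, but model selection and bootstrapping deal reasonably with that uncertainty. Long-branch attraction should also be limited if rates are broadly similar, and five duplications per family are too few to obscure much of the history.

Forty transfers are another matter, because these genes have kept moving while their hosts diverged. A rooted tree of 100 sequences has 99 internal nodes, so roughly two in five represent transfers. OptRoot gets its information from agreement with the species tree, and shifting the root only changes the reconciliation along the path between the old and new positions. When the deep branches are already scrambled by transfers, a wrong root can be explained by redirecting a few of them at equal or lower cost. Errors in the gene trees look like further transfers and weaken the signal again.

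Retaining ties will not help when a wrong root wins outright, and bootstrap trees share the same transfer history, so they can agree on the same mistake. Your tally is sensitive to this, since moving the root by a few branches can replace the smaller clade entirely. If transporters and biosynthetic genes are transferred at different rates, unequal rooting error could then masquerade as a difference in which lineages branch first.

Branch lengths offer information that this reconciliation ignores. A transferred gene keeps accumulating substitutions in its new host, so with similar rates the tips remain roughly equidistant from the true root, however often the gene has moved.

I would therefore change the rooting step before going ahead, using minimal ancestor deviation on the maximum-likelihood and bootstrap trees. I am fairly confident it will be more accurate here, though transfer can itself alter rates. Check it first on simulated families with your transfer load and rate variation, and interpret only those differences between gene classes that exceed what rooting error produces there.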